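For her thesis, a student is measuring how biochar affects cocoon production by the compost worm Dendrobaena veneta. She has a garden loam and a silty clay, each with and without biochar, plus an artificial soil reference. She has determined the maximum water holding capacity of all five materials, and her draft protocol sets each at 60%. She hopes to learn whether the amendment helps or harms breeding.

Question 1. Will her worms all have equally available water?

No. Availability follows matric potential, which depends on pore size, and both texture and biochar affect the pores. The familiar 40–60% range serves artificial soil well, yet a fine soil at 60% can be around −1,600 hPa. Cocoons could be scarce from dryness alone.

Question 2. How should she decide how much water each material gets?

She should put a tensiometer in artificial soil at 55% of capacity and adopt its reading, roughly −40 hPa or pF 1.6, for all five. She can begin the loams at 70% and the clays at 75%, allow two days in covered, worm-free pots, and adjust each until it matches. She then measures those water contents and maintains them to within 10% of their values. Needing about 65–80% of capacity is acceptable and belongs in her methods.

Question 3. How will she know the setting suits her worms?

She must check, since it rests on few soils and another species. Before the main run, she should confirm that cocoon production in the unamended soils approaches that in the reference.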